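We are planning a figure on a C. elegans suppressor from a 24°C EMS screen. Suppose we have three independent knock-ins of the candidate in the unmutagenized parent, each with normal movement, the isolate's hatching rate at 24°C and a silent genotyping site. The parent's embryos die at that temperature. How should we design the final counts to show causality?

A stray CRISPR mutation is an unlikely explanation when three independent lines agree.

You are, however, judging one component under conditions chosen for the whole, which can make a modest contribution vanish below the detection threshold. A recreated suppressor, perhaps missing helpers from the isolate, can seem inactive until it is tested half a degree cooler. That requires the allele alone to fall short of the isolate. Yours match it at 24°C, so there is no hidden rescue to uncover.

Do the counts at 24°C alone. Run the parent, isolate and three lines side by side, shifting mothers at the same stage for the same time. Plot hatched embryos divided by embryos laid for each mother, and compare each line with the parent.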